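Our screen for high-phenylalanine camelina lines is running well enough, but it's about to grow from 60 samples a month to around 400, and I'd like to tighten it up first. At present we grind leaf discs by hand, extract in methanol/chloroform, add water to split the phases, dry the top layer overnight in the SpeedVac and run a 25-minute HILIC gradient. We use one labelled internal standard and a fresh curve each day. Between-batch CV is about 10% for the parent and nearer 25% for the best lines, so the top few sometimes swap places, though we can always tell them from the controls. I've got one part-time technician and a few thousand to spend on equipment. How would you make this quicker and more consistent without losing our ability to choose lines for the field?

I'd buy a bead mill and, if the checks below pass, drop the phase split and drying and shorten the run. Your assay already finds the high lines, so screen everything quickly and save the replication for the finalists.

Spend the money on a mill that takes racks or plates, probably second-hand, and a multichannel pipette. Freeze a fixed number of discs with steel beads, grind them cold, and add about 500 µL of 80% methanol per 20 mg of tissue, with the internal standard already in it. Use labelled phenylalanine if you aren't already. Shake for 15 minutes, spin, and dilute five- to tenfold into your starting mobile phase.

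Try a five- to eight-minute HILIC method, including re-equilibration, which brings 400 injections down from about 170 hours to 35 to 55. If retention wanders, phenylalanine also runs well on an aqueous-compatible C18 with 0.1% formic acid, provided you dilute in water. Keep the daily curve, since it will cost little time.

Before switching, find out where the 25% comes from. The best lines may be exceeding the linear range, so run a high extract neat and diluted fivefold, with the same final internal standard concentration. If the corrected values disagree, dilute routinely. Then extract one high-line powder across three batches. Tight results point to the plants, whether through leaf age, harvest time or segregation, so sample matched leaves at a fixed hour and check zygosity. Scattered results point to preparation, which the mill should help.

Your best lines may also accumulate arogenate, which becomes phenylalanine in unbuffered or acidic extracts, a gain the internal standard can't correct. Split a few extracts both with water and with cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-drying the latter and resuspending in 80% methanol with 1 mM NaOH. If water gives clearly more phenylalanine, use the alkaline preparation, at least for finalists. Any shorter run must then still resolve arogenate, which also gives phenylalanine ions in the spectrometer.

Run 20 to 30 samples spanning your range by the quick method and whichever split proved reliable, and switch if they select the same top group. If the crude extract causes trouble, dilute further or restore the phase split, still without drying. Randomise each plate and include parent and high-line reference powders.

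Finally, retest the top 10 to 15% with six plants each across two batches. At a 25% CV, lines 20% apart will often swap places, so take several independent ones to the field.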